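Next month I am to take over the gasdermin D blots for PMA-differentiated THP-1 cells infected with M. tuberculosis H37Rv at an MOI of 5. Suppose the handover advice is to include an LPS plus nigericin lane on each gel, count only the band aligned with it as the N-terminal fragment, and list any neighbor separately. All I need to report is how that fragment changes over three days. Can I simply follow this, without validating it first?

Yes, I can. This is the very system in which infection produces a pair of gasdermin D bands at 30–32 kDa, with the higher one alone matching the canonical pore-forming fragment. Two different antibodies pick up the pair, so buying another to validate the assignment would not help. Comparison with the reference works, and it happens on every gel I run, which leaves no need for a pilot.

What I cannot do is drop that lane later and go by the ladder. I will make the lysate from differentiated THP-1 cells, using 4 hours of 100 ng/mL LPS and then 30 minutes of 20 µM nigericin, and load it with infected and matched uninfected samples on 12% Bis-Tris gels.

The source and activity of the lower band are still unproven, but I can identify the upper one without resolving either. I will adopt the advice from the first blot, plot the aligned band over time, record the lower as unassigned, and note whether adding it changes the trend.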